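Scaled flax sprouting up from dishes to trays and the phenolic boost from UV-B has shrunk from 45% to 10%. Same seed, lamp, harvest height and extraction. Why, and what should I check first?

Most likely the average sprout is getting less UV-B. A dish sits in the lamp's bright centre, whereas a tray extends into weaker light, and a denser stand shades itself. First map UV-B at canopy height across the tray, with any cover in place, since many plastics block it. Without a meter, compare phenolics from the centre and edges.

If the edges are dim, rotate the trays, add a lamp, or raise it and lengthen exposure to restore the original dose. If coverage is even, match the dishes' seeds per square centimetre. Also check the absolute control values, because warmer or unevenly watered trays can raise the baseline and shrink the percentage gain. That calls for better airflow and watering.

To settle it, run dishes beside trays at matched density, each with its own unexposed control. If the dishes also give only 10%, suspect an ageing lamp. If only the trays lag, use smaller ones within the well lit area.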